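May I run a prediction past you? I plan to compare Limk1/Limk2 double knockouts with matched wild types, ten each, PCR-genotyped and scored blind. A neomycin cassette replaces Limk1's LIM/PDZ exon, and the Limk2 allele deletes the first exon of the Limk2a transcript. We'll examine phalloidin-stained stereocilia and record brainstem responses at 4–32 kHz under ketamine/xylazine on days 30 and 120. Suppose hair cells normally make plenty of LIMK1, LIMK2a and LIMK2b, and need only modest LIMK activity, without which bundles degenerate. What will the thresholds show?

I would expect essentially wild-type thresholds at both ages, with intact bundles, because these mice probably still make LIMK2b.

What catches my eye is that the Limk2 deletion removes the first exon of the 2a transcript. LIMK2b starts from its own promoter and alternative first exon, then splices into the shared downstream exons, including those encoding the kinase domain. Removing the 2a start should leave that route open. Could the leftover activity be too little to matter? On your assumptions, no: hair cells make plenty of 2b and need only modest activity. Even if the Limk1 cassette produces a complete null, 2b should keep cofilin sufficiently phosphorylated to maintain the stereocilia. It would take an additional effect of the targeting on 2b expression to change that.

So the curves should overlap from 4 to 32 kHz on day 30 and again on day 120. Any age-related high-frequency loss from the strain background should appear in both groups. The danger is reading that as evidence that hearing does not need LIMK, when your premise is that it does. PCR genotyping would confirm the alleles without revealing the surviving protein.

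Before breeding the full cohort, I would check cochleae with 2b-specific RT-PCR and an antibody against the shared C-terminal region of LIMK2. To test the requirement itself, use an allele that removes shared kinase-domain exons, combined with a verified Limk1 null.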